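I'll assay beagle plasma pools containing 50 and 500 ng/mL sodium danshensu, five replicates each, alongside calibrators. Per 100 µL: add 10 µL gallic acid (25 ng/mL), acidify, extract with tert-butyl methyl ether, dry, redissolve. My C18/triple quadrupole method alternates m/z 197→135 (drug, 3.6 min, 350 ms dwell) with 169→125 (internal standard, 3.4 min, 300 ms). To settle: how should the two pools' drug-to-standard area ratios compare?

The 500 ng/mL pool should give about ten times the area ratio of the 50 ng/mL pool. Every sample receives the same amount of gallic acid, so its area should stay roughly constant while the danshensu area rises in proportion to concentration, provided both pools lie within the linear range of the calibrators.

The peaks are only 0.2 min apart, and the high pool contains roughly 200 times more drug than internal standard by mass, so could drug signal spill into the standard's channel? That would need either overlapping precursor masses or leftover fragments in the collision cell that match the next transition. Here the precursors differ by 28 m/z units and the products by 10, which a quadrupole separates easily. Dwell times of 300–350 ms are also very long compared with the few milliseconds typically needed to clear the cell. Cross-talk should therefore be negligible.

The five replicates should cluster around means in a ratio near 10:1 and read back from the calibration line at about 50 and 500 ng/mL.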